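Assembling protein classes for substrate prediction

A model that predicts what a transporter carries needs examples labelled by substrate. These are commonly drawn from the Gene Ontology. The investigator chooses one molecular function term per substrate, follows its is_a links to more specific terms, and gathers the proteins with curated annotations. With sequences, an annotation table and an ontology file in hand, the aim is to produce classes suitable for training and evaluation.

Every label obtained this way rests on two claims: that the protein has the annotated function, and that this function is a kind of the chosen root. Evidence codes address only the first. When the second is false, correct annotations yield incorrect labels.

The 2025-03-16 release, for instance, classifies glutamate-gated ion channels (GO:0004970) under amino acid transmembrane transporter activity (GO:0015171). Glutamate is the signal that opens these channels, while inorganic ions are the cargo. The resulting contamination grows with the number of such channels annotated in the organism.

Classes should therefore be built in the following order.

1. Enumerate the root and its is_a descendants, with definitions and direct protein annotations.
2. Compare each contributing definition with the meaning of the class. Transport requires the substrate to cross the membrane. Trace mismatches toward the root to locate the faulty link.
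3. Subtract every faulty term, together with its descendants, from the enumerated set. If all contributing terms fit, no subtraction is needed.
4. Gather proteins annotated directly to the remainder, including those that also appear in an excluded branch. Avoid previously propagated annotations, which may preserve the error.
5. Tabulate families, domains and other functions. Investigate unexpected groups, and confirm that intruders have left and established transporters remain.

Outlier detection is a supplementary check. Each feature representation is standardized, reduced to the principal components explaining 95% of the variance, and passed to an Isolation Forest. Proteins flagged in at least half of the representations deserve inspection. However, true members may be flagged and large misplaced families missed. Purely statistical removals belong inside training folds, because earlier removal can inflate cross-validation scores.

High scores do not certify the labels. Nor does one faulty branch show how widespread such errors are. Because links change, the definitions should be reviewed in the release actually used.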